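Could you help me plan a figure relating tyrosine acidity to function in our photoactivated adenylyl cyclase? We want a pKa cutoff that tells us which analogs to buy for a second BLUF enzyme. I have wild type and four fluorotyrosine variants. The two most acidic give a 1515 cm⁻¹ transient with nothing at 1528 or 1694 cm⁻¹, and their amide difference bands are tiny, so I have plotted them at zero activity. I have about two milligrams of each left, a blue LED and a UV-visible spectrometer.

Take those two zeros off the plot for now. They determine your cutoff, and neither is a measured rate. Either protein could have a kcat/KM close to wild type.

Your transients show that little light state forms per excitation. Under an LED, however, the lit fraction approaches f = ΦσI/(ΦσI + 1/τ). The product of quantum yield, cross-section and photon flux, ΦσI, only has to compete with recovery, 1/τ, which is slow for a state lasting seconds. Your amide bands have a different blind spot. They reflect f(light) − f(dark), and shrink if some protein is switched on beforehand.

Here is how I would use the remaining material.

1. Take visible spectra of all five proteins with the LED off and then held on. Note any flavin red shift, even a fraction of the wild-type shift, as a hint of function.
2. Reserve most of your effort for assaying all five under continuous light. Link pyrophosphate production to NADH oxidation and read it at 340 nm. These are the data your figure needs.
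3. Run matching dark reactions and compare rates per enzyme with wild type. High basal turnover points to a lit-like population, and would make fold activation understate function.
4. Collect an ATP series and fit v = kcat[E][S]/(KM + [S]). Plot kcat, KM and kcat/KM separately against pKa, since the two constants can fall together.
5. Confirm the rates by illuminating, quenching, and only then adding the coupling mixture.

Until then, caption those points "Light state not detected; activity under sustained light untested." They may really be zeros, as the evidence for exceptions is limited and the explanations are tentative.

Even a measured cutoff should not dictate your order. Fluorination shifts reduction potential along with pKa, and BLUF proteins without detectable radical intermediates can tolerate more acidity. Try analogs on both sides of it in the second enzyme.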